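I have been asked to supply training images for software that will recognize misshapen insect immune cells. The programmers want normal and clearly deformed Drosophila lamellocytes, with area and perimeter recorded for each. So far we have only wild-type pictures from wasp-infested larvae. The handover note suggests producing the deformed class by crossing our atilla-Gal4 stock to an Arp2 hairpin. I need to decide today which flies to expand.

That cross would give me normal-looking cells labeled as deformed. Losing Arp2/3 or WAVE distorts plasmatocytes but leaves lamellocyte outlines intact. I need frl, Rac2 or Cdc42 hairpins, which make lamellocytes stellate.

I will also order Tep4-Gal4. I think of it as a progenitor line, but it is active in lamellocytes too, and more strongly than the late-starting atilla-Gal4. I'll cross it to frl RNAi, with luciferase RNAi for the normal class. Before labeling images, I'll check that Frl staining has faded from lamellocytes and remains in nearby plasmatocytes.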